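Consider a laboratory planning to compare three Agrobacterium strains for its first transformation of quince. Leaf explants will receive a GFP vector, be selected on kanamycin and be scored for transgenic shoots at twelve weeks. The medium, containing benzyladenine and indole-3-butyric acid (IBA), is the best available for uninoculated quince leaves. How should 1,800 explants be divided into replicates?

Any allocation assumes that conditions established without an intervention will still produce the outcome after it. Where they do not, all groups score near zero and replication cannot separate them. If infected, selected quince cells cannot form shoots on this medium, three competent strains would all appear useless. That is only a possibility in quince, but it occurs, unexplained, in a grapevine cultivar, where replacing IBA with indole-3-acetic acid (IAA) allows a few transgenic shoots.

The first explants should therefore go to testing media after inoculation with one strain, under selection. Compare IBA and IAA at five doses each, 0.1 to 0.5 mg/L, beside the original recipe. Give each treatment about 150 explants, over at least four plates and several infection batches, and keep its hormones the same from preculture through shoot formation. This takes about 1,650 of the 1,800 explants, so raise more leaves for the strain comparison and size it from the best medium's rate of independent fluorescent shoots.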